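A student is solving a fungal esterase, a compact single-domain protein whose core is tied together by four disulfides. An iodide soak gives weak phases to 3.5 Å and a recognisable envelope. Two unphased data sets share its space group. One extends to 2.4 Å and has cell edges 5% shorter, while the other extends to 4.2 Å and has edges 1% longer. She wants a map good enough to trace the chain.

The esterase is one compact, cross-linked domain, and that detail decides the choice.

Question 1. When is a much smaller cell a reason to postpone averaging with a crystal?

Answer. It is a warning when a multidomain protein has weak phases and only a crude mask. Shrinkage can move the domains so that no single operator superimposes them. One then averages with a closer cell first and places each domain's density in the shrunken crystal afterwards.

Question 2. Does that concern apply to this enzyme?

Answer. No, because it has no lobes to swing. The smaller cell should reflect solvent loss and repacking of an essentially rigid molecule, which one operator can describe.

Question 3. What should she do?

Answer. She should average directly with the 2.4 Å set, which offers both higher resolution and more independent information. She needs to index consistently, mask the molecule, locate it in the smaller cell with a density search if necessary, and refine the operator. She can then extend phases gradually, build, and check Rfree.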